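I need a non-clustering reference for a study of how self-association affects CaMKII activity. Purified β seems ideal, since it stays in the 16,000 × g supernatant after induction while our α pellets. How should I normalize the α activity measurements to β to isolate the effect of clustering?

Your reference probably clusters too, which would distort that normalization. Induced β assemblies mostly escape 16,000 × g, likely because they are smaller or less compact.

Test this first. Clear the stock for 45 min at 100,000 × g, prepare induced and non-induced reactions, and spin equal volumes for 30 min at 100,000 × g, keeping both runs at 4 °C. Compare pellet/(pellet + supernatant), letting the non-induced tube account for sedimented free kinase. A reproducible increase, even if weaker than that of α, rules out β as a non-clustering reference.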